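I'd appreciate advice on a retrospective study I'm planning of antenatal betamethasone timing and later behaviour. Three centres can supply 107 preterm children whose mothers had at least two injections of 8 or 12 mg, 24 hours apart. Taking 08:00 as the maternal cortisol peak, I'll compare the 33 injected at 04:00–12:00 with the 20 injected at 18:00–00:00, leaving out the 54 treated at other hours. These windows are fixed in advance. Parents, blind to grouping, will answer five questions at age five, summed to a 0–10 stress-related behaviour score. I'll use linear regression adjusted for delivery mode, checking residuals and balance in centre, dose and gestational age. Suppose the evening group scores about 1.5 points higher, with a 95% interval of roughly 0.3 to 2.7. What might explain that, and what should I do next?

I'll trace this from injection to score. Betamethasone largely escapes placental inactivation and reaches the fetus, and doses 24 hours apart repeat the same clock time. It acts for a day or more, which blurs the contrast, but evening dosing still starts the exposure when maternal cortisol is low. A circadian effect is therefore plausible.

Next, 54 children get left behind. Could that manufacture the difference? It would if inclusion depended on behaviour, or if the windows were chosen after seeing scores. Here they are fixed beforehand and depend only on injection time. The estimate remains a valid comparison of those windows, and its interval already reflects having 53 children. What I lose is the shape across the day.

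Then I ask what travels with the hour. Evening injections may more often follow emergencies, while morning ones may be planned, and delivery mode captures only part of that. The interval implies a residual standard deviation of roughly two points. Even a 40-percentage-point imbalance in emergency presentation would need emergencies to add nearly four points to explain the whole gap. With gestational age, centre and dose balanced, I think a partial contribution is possible but a complete explanation is unlikely.

Finally, exposure becomes five parental answers. These are coarse, but parents blind to grouping should mainly add noise.

I would read the result as a real, imprecise association between evening dosing and more stress-related behaviour, consistent with dosing out of phase with maternal cortisol, though not proof of it. The true difference may well be below 1.5 points. I'd keep the planned comparison as primary, retrieve indication and urgency for a sensitivity analysis, and fit a secondary 24-hour sine and cosine model to all 107 children. Then I'd seek confirmation in an independent cohort with a validated behavioural scale. It would not justify delaying urgent steroids until morning.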